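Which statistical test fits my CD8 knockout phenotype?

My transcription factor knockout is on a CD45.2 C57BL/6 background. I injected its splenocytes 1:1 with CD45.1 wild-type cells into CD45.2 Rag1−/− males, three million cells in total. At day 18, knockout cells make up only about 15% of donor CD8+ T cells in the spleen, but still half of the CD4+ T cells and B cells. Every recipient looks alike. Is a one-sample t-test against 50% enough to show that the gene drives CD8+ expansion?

Testing against 50% could give you a tiny p-value for a gene that does nothing. When both donors are wild type, CD45.1 CD8+ cells can end up two- to tenfold ahead in these hosts. From an even start, that leaves CD45.2 cells at roughly 10–33%, which includes your value.

This bias leaves CD4+ and B cells even, so they cannot serve as controls. It also recurs across recipients, so consistency proves nothing about the gene. Its cause is unresolved. I would proceed as follows.

1. Above all, repeat the transfer with a second group in which wild-type CD45.2 littermates replace the knockout donors. Use the same CD45.1 suspension, host strain, sex, cell number and harvest day, and include this group in every repeat.
2. Determine R, the CD45.2/CD45.1 ratio, separately for each lineage at injection and harvest. Equal splenocyte numbers do not guarantee equal CD8+ numbers.
3. Give each recipient a score, L = log2(R at harvest/R at injection). Background alone can put CD8+ scores around −1 to −3.3.
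4. Fit L against genotype, with experiment as a block. Report knockout minus control and its confidence interval. This assumes that gene and marker effects multiply. The difference could even be positive if your controls fall further behind than your knockouts.
5. Base group sizes on the variation among your controls, and never subtract a standard correction.
6. Check that the effect follows genotype when donor markers are exchanged. Transfers of same-marker cells into separate mice also work, but may miss defects that need competition.
7. Reserve the word "expansion" until you have absolute counts and division and death data, because ratios can move without net growth.

Evidence for the bias comes from one laboratory and does not cover CD45.1 hosts, so changing hosts would still require a baseline. For now, write that the CD8+ skew is confounded with congenic background and that the other lineages show no detectable effect in this assay.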